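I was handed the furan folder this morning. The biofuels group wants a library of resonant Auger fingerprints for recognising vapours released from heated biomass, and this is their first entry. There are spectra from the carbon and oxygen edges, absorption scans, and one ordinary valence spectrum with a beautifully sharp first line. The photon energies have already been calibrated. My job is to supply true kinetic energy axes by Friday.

My instinct is to pin everything to that sharp line. But would I recognise it on resonance? The nuclei move before the core hole decays, so the intensity can go into quite different vibrational levels. Furan also has equivalent carbons, so symmetry breaking could bring in new modes. I might label an excited level as the origin and push the kinetic energies up by a tenth of an eV or several, differently in each file. Matching rising edges or imposing the direct spacings would just assume the shape I am doubting.

What I really need is the band that keeps its shape best, however ordinary it looks. Here is my order of work.

First, I'll use the sharp origin to calibrate the direct spectrum, where it is safe.

Second, I'll lay each isolated participator band over its direct version at equal resolution, letting height and position float. This deserves most of my time, and I must cover every photon energy.

Third, I'll take the steadiest band with a peak I can follow. Oxygen gets its own decision, because a band that works at carbon could fade if its orbital has little density on oxygen. I can't assume the second band wins, either. The evidence behind this approach is only qualitative, from one molecule.

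Fourth, I'll read BE_ref at that same peak in the direct spectrum. A tabulated adiabatic value won't do unless it falls at the maximum.

Fifth, I'll measure the peak's KE_ref in every file and add Δ = (hν − BE_ref) − KE_ref to its whole axis.

Then come the checks. Does Δ rise and fall with absorption at fixed analyser settings? That would suggest my reference moves. Does a distorted band spill below its adiabatic binding energy further than broadening and hot bands allow? It shouldn't. My error bars need both the reference precision and the leftover shape mismatch.

If the origin stays unmistakable, I can keep it. If nothing holds steady, I'll request off-resonance or calibrant gas runs with identical settings.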